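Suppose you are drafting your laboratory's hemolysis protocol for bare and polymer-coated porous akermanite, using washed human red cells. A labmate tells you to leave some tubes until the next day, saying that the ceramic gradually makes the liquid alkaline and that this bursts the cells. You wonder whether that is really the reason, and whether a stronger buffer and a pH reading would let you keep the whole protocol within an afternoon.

Question 1. Is alkalinity the established explanation?

No. Rising pH is one possibility, along with phosphate uptake and contact with rough ceramic or fragments, but none has been demonstrated. Record the supernatant pH, but do not treat a stronger buffer or a normal pH as proof that cells will survive.

Question 2. What would an afternoon test miss?

Scaffolds that all pass at one hour can lyse anywhere from almost none to around a third of the cells by 24 hours, depending on coating. The early reading hides both the damage and the differences.

Question 3. What should the protocol require?

Specify separate triplicates for 1 and 24 hours at 37 °C, with fixed scaffold mass, volume and cell concentration. Give each time untreated and water-lysed controls and cell-free scaffold blanks. Read twice-spun supernatants at 541 nm minus 700 nm, subtract blanks, and calculate 100 × (sample − untreated)/(lysed − untreated) within each time. Count intact cells instead if a scaffold lowers the signal of dilute lysate over 24 hours. Require both results in every report, and compare coatings on the 24-hour one.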